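Can identical treatment make a contest unfair? Chemists comparing light-driven catalysts may use a solvent rich in DMSO so that greasy iridium complexes dissolve. But one rival, deazaflavin, oxidises that solvent under illumination and consequently breaks down faster. It performs better in aqueous buffer. Any common setting can reward whichever contestant is most at home in it.

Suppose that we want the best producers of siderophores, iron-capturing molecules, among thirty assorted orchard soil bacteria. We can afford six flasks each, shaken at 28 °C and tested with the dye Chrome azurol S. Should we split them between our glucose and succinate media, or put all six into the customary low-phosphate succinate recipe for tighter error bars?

The bacteria are our catalysts, and their food is the solvent. Six matching flasks could measure an ill-suited strain's handicap very precisely, and get it discarded. Preferences have to be found by testing: one Rhodococcus makes almost nothing on succinate, while one Pseudomonas can test negative on glucose, though each produces well on the other food.

Split the flasks, using 20 mM glucose in one set and succinate in the other, and try a third substrate if space allows. Also compare full phosphate, about 70 mM, on several strains, because cutting it to protect the dye can cost nearly two-thirds of the yield. To read those cultures, dilute supernatant and blank fivefold with water. Rank each strain by its best result.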